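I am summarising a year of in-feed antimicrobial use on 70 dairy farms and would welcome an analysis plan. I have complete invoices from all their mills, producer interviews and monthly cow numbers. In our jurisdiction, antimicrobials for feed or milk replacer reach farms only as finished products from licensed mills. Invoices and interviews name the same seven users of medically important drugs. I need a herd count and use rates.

Your records are enough for this. The time to distrust such agreement is when veterinarians also sell premixes, since those purchases escape mill invoices and can go unmentioned in interviews. Your farms can obtain these products only from licensed mills, and you have all the invoices, so you can proceed with the ordinary analysis.

1. List each medicated delivery by farm, date, drug, concentration and quantity. Keep medically important drugs apart from ionophores.

2. Count each farm with a purchase or reported use once. For medically important drugs, that gives seven of 70, or 10%. Add a confidence interval if the farms are a sample of a wider population.

3. Convert each delivery using grams of drug = kilograms of feed × concentration in mg/kg ÷ 1000.

4. Where an interview gives no feed quantity, estimate it as animals × treatment days × daily intake. Without farm figures, assume 2% of body weight for total dry matter, 2 kg for calf feed, or 15 g of milk replacer powder per kilogram of body weight.

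5. Confirm that durations are days actually treated, as opposed to how long a prescription was valid. Establish whether animal numbers mean those present or those reared over the year, and ring producers to fill gaps.

6. Prorate amounts to your study year and divide by cow-years. For a full year, each farm's cow-years equal its average cow number. Multiply by 100 for a rate per 100 cow-years.

7. Compare invoice and interview amounts using Lin's concordance coefficient and Bland–Altman plots. Do this separately for medically important drugs, because ionophores can dominate the overall result. With seven users, expect that comparison to be imprecise.

Report seven as your count, with a sentence explaining that mills are the sole suppliers. Describe invoice quantities as purchases, since some delivered feed may not have been fed.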